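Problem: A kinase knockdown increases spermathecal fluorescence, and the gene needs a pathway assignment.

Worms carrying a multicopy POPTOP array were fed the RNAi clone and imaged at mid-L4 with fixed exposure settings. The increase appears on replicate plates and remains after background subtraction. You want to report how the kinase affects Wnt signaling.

POPTOP in the L4 somatic gonad can increase with nuclear POP-1, so even loss of the activator LIT-1 gives two to three times normal fluorescence. Brightening therefore cannot identify an inhibitor.

Measure nuclear GFP::POP-1 in the spermatheca, and score seam cells in offspring of RNAi-fed mothers. Elevated POP-1 together with counts below 16 per side suggests the kinase supports signaling. Without agreement, withhold the assignment. Because reports from different laboratories conflict, verify the response locally by comparing temperature-sensitive lit-1 worms with controls after a final day at restrictive temperature.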